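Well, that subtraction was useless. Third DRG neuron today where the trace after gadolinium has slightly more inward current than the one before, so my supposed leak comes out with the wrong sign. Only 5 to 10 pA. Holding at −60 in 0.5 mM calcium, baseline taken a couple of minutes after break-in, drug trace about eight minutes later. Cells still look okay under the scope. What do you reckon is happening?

My bet is baseline drift outweighing a small gadolinium-sensitive current. Two minutes after break-in the cell is still dialyzing, and low calcium can loosen the seal. At −60 mV, a seal slipping from 5 to 3 GΩ adds 8 pA with nothing visible under the scope.

Plot holding current and input resistance against time for today's cells, if you have the intervening sweeps.

- If the inward creep starts before gadolinium, it's drift. Seal in 2 mM calcium, allow five to ten minutes to settle, then lower calcium. Once that's flat, apply gadolinium locally and compare traces a minute or so apart.
- If there's no deflection at drug arrival, the gadolinium may be unavailable. Phosphate and bicarbonate precipitate it and EGTA binds it, so dilute it fresh into a HEPES bath without them.
- If there's a step at the switch, suspect a flow or reference artifact. Match flow rates and use an agar bridge.

Next, run a cell with identical timing and vehicle only. The same inward shift would clear gadolinium of blame. If vehicle is flat and the wrong sign persists, repeat the subtraction with brief steps to −100 mV. In low divalents, gadolinium can also block an outward current that cancels the leak near −60 but fades at more negative voltages, though that applies to neocortical neurons and may not hold in DRG.

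If a stable cell still shows no block, replace sodium with NMDG. Little outward shift means there's little sodium leak to find, which is plausible in some DRG neurons. Dropping calcium to 0.1 mM may enlarge the window, provided the effect reverses.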